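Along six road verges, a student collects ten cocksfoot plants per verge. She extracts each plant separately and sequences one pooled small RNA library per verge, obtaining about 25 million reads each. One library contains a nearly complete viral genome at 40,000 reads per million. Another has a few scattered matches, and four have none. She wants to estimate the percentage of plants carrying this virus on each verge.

**1. She reasons that one infected plant should supply at least 4,000 reads per million, so the four blank pools must be uninfected. Is she right?**

No. Dividing 40,000 by ten assumes that infected plants yield similar amounts of viral small RNA everywhere. Yield reflects both the amount of virus and how actively the host silences it, and it can vary a thousandfold within a species. A blank pool could consist mostly or entirely of infected plants. The strong library shows only that at least one of its own plants is infected.

**2. How should she obtain the percentages?**

She should first preserve what remains of each extract. Next she lists candidates from all six assemblies and earlier local surveys, using a database that includes recently described regional viruses. She maps every library to every candidate and records contigs, genome coverage and reads per million (mapped reads ÷ total reads × 1,000,000). A working flag requires any two of a contig, over 200 reads per million and over 60% coverage, but failing it does not show absence.

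The decisive step is RT-PCR for each candidate on all six pools, flagged or not. She checks primers against her assemblies, includes positive and negative controls, sequences products because host bands can be the expected size, and re-extracts surprising positives.

Finally, she tests all ten plants from each pool that amplifies. Each verge's prevalence is positives divided by plants tested, expressed as a percentage with a binomial interval.

**3. What could she say about the blank verges before doing RT-PCR?**

She could write only "not detected by small RNA sequencing; number infected undetermined." She should neither report zero of forty nor put an interval around that zero. Nor can she borrow a correction factor, because evidence on miss rates is thin and may not transfer between hosts. Her own paired assays will show what sequencing missed.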